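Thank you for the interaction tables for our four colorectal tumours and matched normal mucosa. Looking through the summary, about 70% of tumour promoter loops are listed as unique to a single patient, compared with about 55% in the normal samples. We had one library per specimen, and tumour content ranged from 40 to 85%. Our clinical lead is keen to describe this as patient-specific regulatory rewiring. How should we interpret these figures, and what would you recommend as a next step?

These figures do not yet demonstrate patient-specific rewiring. Loops near the calling threshold often appear in only one library, and sparse sampling can place the same loop several fragments away, so even repeat preparations of one specimen can show many "unique" loops. The 55% in normal mucosa suggests a substantial background, and without replicates we cannot separate this from true individual variation. The extra 15 percentage points in tumours could reflect tumour content, copy number changes or library quality, as well as regulation.

I would recommend the following:

1. Reanalyse the existing data at equal usable depth, comparing each tumour's contact counts with its matched normal. Check whether "unique" loops have signal just below threshold in other patients, or a call for the same promoter within about 20 kb. The effect of this tolerance varies with the caller and dataset, so check it against nearest-call distances in the normals and report both exact and tolerant figures.

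2. Account for copy number and rearrangements, ideally using genome sequencing, and check whether unique calls track tumour content.

3. Prepare a second library from a separate piece of each specimen, or at least the highest and lowest purity tumours and their normals. Patient-specific contacts should recur within a patient, allowing the same tolerance, and remain weaker in the others.

4. Test the strongest candidates against expression and H3K27ac or accessibility data. If tissue is scarce, prioritise targeted 4C or Capture-C at these loci.

For now, your clinical lead could write: "Promoter interaction calls varied between patients in both tissues, more so in tumours, although technical variation and tumour composition may contribute to this difference."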